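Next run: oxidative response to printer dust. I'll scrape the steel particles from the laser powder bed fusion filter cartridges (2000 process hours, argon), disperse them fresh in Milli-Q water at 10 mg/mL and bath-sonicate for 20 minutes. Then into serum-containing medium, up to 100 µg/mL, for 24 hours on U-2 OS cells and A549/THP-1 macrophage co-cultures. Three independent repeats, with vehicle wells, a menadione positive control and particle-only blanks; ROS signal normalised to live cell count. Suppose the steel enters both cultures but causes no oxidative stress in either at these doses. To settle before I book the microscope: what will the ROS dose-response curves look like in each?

Both curves should be essentially flat. ROS signal per live cell will sit at about the vehicle level, a fold change near 1, all the way to 100 µg/mL in U-2 OS and in the A549/THP-1 co-culture. The three repeats will scatter around that line without a consistent upward trend, while menadione should give a clear rise in both.

Uptake alone doesn't raise the signal. The probe reports oxidants, so cells can be visibly loaded with steel and still read at baseline. The two cultures may have different raw baselines, since macrophages make more ROS at rest, so I'll plot each against its own vehicle. Subtracting the particle-only blanks deals with signal generated without cells, and normalising to live count keeps differences in cell number from looking like a dose effect.

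Could endotoxin on the dust lift the co-culture curve anyway? THP-1 macrophages respond to it far more than U-2 OS cells do, and it would increase with particle dose while being absent from the vehicle wells. But that needs an appreciable bacterial source. This material comes from molten or vaporised metal and collects on a dry filter under argon, where 2000 hours of operation gives bacteria no opportunity to grow. It then goes fresh into Milli-Q water, with no wet storage, and is diluted at least a hundredfold. Reaching even 1 ng/mL in the top wells would take roughly 10 ng of endotoxin per mg of dust, which is implausible from clean handling. Trace amounts also show up much more readily as cytokine release than as ROS, so I don't expect them to bend this curve.

I'll book the microscope for the run as planned. Two flat curves alongside a working menadione control will mean no detectable oxidative response at 24 hours over this dose range.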